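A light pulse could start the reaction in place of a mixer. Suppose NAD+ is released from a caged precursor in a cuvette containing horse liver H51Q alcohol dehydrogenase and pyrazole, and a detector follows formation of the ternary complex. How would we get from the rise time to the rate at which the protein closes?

Run concentration series with two chemically different traps, pyrazole and trifluoroethanol. For consecutive, effectively irreversible steps at saturating NAD+, mean times add:

τ = 1/k_close + 1/(k_on[trap]) + 1/k_later.

Saturating the trap removes only the middle term, so a slow final step looks like slow closure. Changing traps alters the last term while preserving the first. In H51Q, a ligand-specific step makes pyrazole's limiting rate about 30-fold lower than trifluoroethanol's. Fit both series globally, and take a model-dependent closure rate from the trifluoroethanol fluorescence.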